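Aptamer sensors are meant to report a small molecule when a short DNA strand binds it and changes shape. A working strand can give no signal at one temperature and a clear one at another, probably because temperature alters its starting fold. A single-temperature screen may discard it.

Respiration assays measure how hard cells can work. Fat cells adapted to 31°C reach a higher maximum than controls when both are assayed at 31°C, but the advantage can disappear at the customary 37°C, for unknown reasons. Both methods can conceal an ability by fixing one setting for everything.

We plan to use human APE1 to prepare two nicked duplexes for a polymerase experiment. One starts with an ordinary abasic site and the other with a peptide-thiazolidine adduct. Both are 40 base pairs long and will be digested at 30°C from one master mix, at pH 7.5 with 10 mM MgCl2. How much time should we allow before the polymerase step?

The timetable assumes that unlike substrates can share a reaction mix. Whenever working ranges differ, a common setting handicaps the candidate further from its own optimum. The parts match as follows, although the mechanisms need not.

| Case | Shared setting | What is missed |
|---|---|---|
| Sensor | Screening temperature | A working strand |
| Fat cells | Assay at 37°C | Extra capacity |
| Digestion | Standard buffer | A cleavable adduct |

The ordinary site will be cut within ten minutes, while the adduct will remain largely intact after an hour. The polymerase would then receive mostly unnicked adduct DNA.

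Here the setting to change is chiefly magnesium, which neither parallel could have predicted. Digest the adduct separately at pH 6.8 with 0.1 mM MgCl2 and about 20 nM APE1. Expect a half-life of roughly 17 minutes, and so provisionally allow an hour for about 90% cutting. With about 6 nM duplex this dose is saturating and more enzyme will not shorten the wait, but for more concentrated DNA, raise APE1 to keep a roughly threefold molar excess. Fix the final schedule from a pilot time course with a 3′ label, checking that the cut fragment runs more slowly than the ordinary product and therefore still carries the peptide.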